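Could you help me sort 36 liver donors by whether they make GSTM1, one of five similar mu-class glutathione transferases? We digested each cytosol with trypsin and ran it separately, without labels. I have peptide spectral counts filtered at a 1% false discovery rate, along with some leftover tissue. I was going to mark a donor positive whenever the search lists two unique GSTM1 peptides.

Call each donor from coverage and peptide abundance together. Livers lacking the gene can yield several "unique" peptides despite your filter, so accepting two can overcall presence, while demanding zero may leave you without negatives.

1. Map peptides matching only GSTM1 onto the mature protein. The residues they cover in any donor form the scorable region.
2. Calculate each donor's coverage as 100 × residues covered by those peptides / scorable residues.
3. Average the counts of a fixed, non-overlapping set spanning that region.
4. Plot coverage against this mean, and put cutoffs between the groups. If there is no gap, report abundance.
5. Call nearly complete, consistently strong signal present, and patchy traces probably absent. Leave other patterns unresolved.
6. Check that an abundant relative expected in every liver stays steady.

Genotype representative donors from your leftover tissue, because error rates are unknown and very low expression resembles deletion.

If you later combine donors using tandem mass tags, negatives can look fully covered. Compare intensities against known negatives within each batch instead, and confirm independently.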